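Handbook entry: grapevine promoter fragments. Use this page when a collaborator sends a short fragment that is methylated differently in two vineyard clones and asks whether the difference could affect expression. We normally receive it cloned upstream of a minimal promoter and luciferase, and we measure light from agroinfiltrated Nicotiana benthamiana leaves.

1. Always run dCas9-TET1 alongside the methyltransferase. The leaf may methylate the fragment first, leaving only removal to reveal a response.
2. Try central and terminal guides singly, because editing seems local.
3. Within leaves, divide active TET1's targeting/scrambled ratio by dead TET1's to discount binding. Below one, methylation supports expression, and above one, it represses.
4. Bisulfite sequence targeted and scrambled samples, because evidence for host methylation is slim and nulls require confirmed editing.
5. If methylation is saturated, test adding it in Saccharomyces cerevisiae, which starts with none.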